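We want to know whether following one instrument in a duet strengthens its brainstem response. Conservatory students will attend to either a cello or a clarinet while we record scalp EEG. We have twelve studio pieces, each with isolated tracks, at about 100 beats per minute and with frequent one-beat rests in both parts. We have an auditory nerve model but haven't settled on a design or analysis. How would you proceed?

Those rests last about 600 ms, so each stream contains conspicuous interruptions. An interruption can provoke a slow response far larger than the fast one under study, and deconvolution need not keep the two apart in time. A peak at a few milliseconds may then ride on activity from somewhere else.

For speech, the culprit is known. Even half-second pauses evoke cortical offset and onset responses that change with attention, producing a shift across zero lag. Rests may do likewise, leaving you to report that musicians tune their brainstems when only their baselines differ. Predictable musical rests could behave differently, so measure their effect.

Play each duet twice, once with each instrument as the target, and counterbalance the order. The very same performance must supply the attended and ignored responses, since matching the instrument alone leaves acoustic differences.

Locate the rests in the isolated tracks, and average the 1–20 Hz EEG around rests of different lengths to see which evoke responses. Set the EEG to zero during those rests in either part, even while the other instrument plays on. Leave the timeline unchanged, and deconvolve this single masked recording against each instrument's modelled nerve activity. Finally, inspect long negative lags with and without the mask. The masked baselines should coincide before you measure wave V.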